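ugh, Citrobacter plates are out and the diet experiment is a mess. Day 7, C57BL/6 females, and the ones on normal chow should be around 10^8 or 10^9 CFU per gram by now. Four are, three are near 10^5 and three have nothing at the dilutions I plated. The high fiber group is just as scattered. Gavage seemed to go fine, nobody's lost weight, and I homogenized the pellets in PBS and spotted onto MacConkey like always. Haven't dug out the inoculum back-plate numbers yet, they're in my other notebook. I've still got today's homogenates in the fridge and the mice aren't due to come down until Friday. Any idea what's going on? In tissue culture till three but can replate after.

My bet is uneven colonization from a low or poorly mixed inoculum, since both diets are scattered. Check the back-plates (you want roughly 10^9 CFU per mouse), then sort counts by cage and gavage order. Clustering by cage suggests microbiota differences. Steady weight is normal in B6.

After three, vortex and replate the homogenates from neat to 10^-7 on fresh MacConkey alongside your stock, spreading 100 µL neat for the blanks, which may just be below detection. If counts jump, it was plating. If they hold, resample tomorrow and plate colon tissue Friday, since slow starters can catch up.

If it's still patchy, repeat with 200 µL of fresh overnight culture, concentrated as needed and mixed between mice, and swap bedding among cages before starting the diets.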